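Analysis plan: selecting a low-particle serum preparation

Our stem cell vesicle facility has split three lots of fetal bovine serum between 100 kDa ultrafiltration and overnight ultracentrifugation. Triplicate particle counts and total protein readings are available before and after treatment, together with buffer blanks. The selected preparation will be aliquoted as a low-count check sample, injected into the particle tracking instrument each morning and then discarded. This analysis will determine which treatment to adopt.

The natural first choice is to rank the treatments by particle removal, and we will do so. That ranking misleads when the serum must nourish cells, because a 100 kDa membrane also removes most protein and much growth factor activity, which can slow proliferation despite normal viability. This material goes only into an instrument, so protein loss carries no penalty and no growth assay is needed.

For each lot and treatment, we will average the replicate counts, subtract the buffer blank, and correct for dilution. Percentage removal will be calculated as 100 × (1 − treated concentration/starting concentration). Camera and detection settings will remain fixed. Readings below the quantification limit will be reported as such, with removal stated as a lower bound.

Treatments will be compared within each lot, with the lot as the independent unit. Results will be described as particles, since lipoproteins and aggregates are also counted. We will adopt the treatment giving consistently lower residual counts. If that is ultrafiltration, as expected, it will be used without modification.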